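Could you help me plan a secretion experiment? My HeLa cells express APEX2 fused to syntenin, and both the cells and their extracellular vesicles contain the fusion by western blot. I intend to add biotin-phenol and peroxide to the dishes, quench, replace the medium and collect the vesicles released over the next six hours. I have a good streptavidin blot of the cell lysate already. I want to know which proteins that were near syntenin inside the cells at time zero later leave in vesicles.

Go ahead and label on the dish. That order causes trouble when the targets are vesicles already floating in the medium. They can remain undetectably labelled, possibly because they are so dilute, and should be pelleted before the reaction. Your targets are inside cells at time zero, so they will acquire their covalent biotin tag there and carry it out with them.

1. Prepare matched dishes for a time-zero lysate, the six-hour collection and a control without peroxide.
2. Incubate the cells with 500 µM biotin-phenol for 30 minutes, then add 1 mM H2O2 for one minute to all but the control.
3. Quench promptly and wash. The usual mixture is 10 mM ascorbate, 5 mM Trolox and 10 mM azide. Since azide inhibits respiration, rinse it out thoroughly and confirm in a pilot that the cells recover.
4. Lyse the time-zero dish in RIPA buffer with quenchers. Give the others fresh medium containing vesicle-depleted serum.
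5. After six hours, collect the medium and check cell viability. Clear it at 300 × g for 10 minutes and 2,000 × g for 20 minutes.
6. Isolate the vesicles as you normally do and lyse them. Check that Alix and CD81 are present and calnexin is absent, since damaged cells can shed labelled debris.
7. Blot with streptavidin-HRP, then capture labelled proteins on streptavidin beads for mass spectrometry. Process the control identically.

Only part of the tagged protein will leave in six hours, so use the pilot to decide how many dishes to pool. Proteins enriched over the control are your candidates for having been near syntenin during the pulse and secreted afterwards.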